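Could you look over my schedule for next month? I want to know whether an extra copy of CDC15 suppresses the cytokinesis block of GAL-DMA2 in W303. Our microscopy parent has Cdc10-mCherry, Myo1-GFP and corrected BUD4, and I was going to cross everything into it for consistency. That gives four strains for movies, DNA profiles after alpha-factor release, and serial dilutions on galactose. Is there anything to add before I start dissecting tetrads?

Suppression in W303 can depend on the BUD4 allele. Under excess Dma2, hyperactive Tem1 permits septin clearance and colonies with either version, yet cytometry shows restored division only with the native truncation. Your uniformly corrected panel could therefore understate rescue. Whether extra CDC15 behaves similarly needs testing.

Make your four genotypes with the truncation too, without substituting a deletion. Induce all eight 30 minutes before release and sample into cycle two. After verifying the block with each allele, give separate verdicts for clearance, constriction, return of the 1C peak and growth.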